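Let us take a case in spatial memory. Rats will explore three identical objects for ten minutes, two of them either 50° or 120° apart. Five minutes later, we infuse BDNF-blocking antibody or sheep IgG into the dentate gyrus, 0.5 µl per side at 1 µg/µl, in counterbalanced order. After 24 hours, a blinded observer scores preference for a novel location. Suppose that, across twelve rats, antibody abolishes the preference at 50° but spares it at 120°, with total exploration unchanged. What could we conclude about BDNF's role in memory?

Let's draw the timeline first. The rats explore without any drug, and the antibody arrives five minutes later, so it cannot have changed what they saw or how they initially encoded it. Each rat also receives control IgG, which accounts for the infusion and the protein load.

Now we might worry that antibody is still present at 24 hours and disturbs the test itself. Antibodies can linger in tissue, so we should take that seriously. But the same treatment leaves preference intact at 120°, with exploration unchanged, so these rats can still move, retrieve a spatial memory and prefer novelty. To explain our result, enough active antibody would have to survive a day of diffusion and clearance and then impair only fine retrieval. That is possible, but less likely than an effect in the hours after learning, when its concentration is highest and plasticity is being stabilised. An infusion delayed by about six hours would test this: it leaves at least as much antibody at retrieval, so it should be harmless if the early window is what matters.

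We should also ask whether 50° is simply the more fragile memory, which any partial disruption would erase. That limits how specific a mechanism we can name, although it leaves the dependence on separation intact. We would want a direct treatment-by-separation interaction, with control rats showing a clear preference at both angles.

So we can conclude that BDNF in the dentate gyrus is needed after learning, most likely during consolidation, for rats to distinguish closely spaced locations a day later, while memory for widely spaced locations survives this degree of blockade. That supports a role in storing similar locations as distinct memories. We have not directly measured neural pattern separation, or shown that BDNF is dispensable for coarser memories elsewhere in the brain.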